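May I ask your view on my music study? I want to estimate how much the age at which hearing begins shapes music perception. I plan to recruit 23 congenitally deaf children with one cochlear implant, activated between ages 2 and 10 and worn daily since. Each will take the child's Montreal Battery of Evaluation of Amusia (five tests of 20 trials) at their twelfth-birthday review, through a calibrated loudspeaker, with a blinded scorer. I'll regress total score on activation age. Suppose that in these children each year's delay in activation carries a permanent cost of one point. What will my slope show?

My first thought is that you should get a slope of about minus one point per year, so a child activated at 10 scores eight points below one activated at 2. Testing everyone at twelve also removes differences in age at testing.

But then, how long has each child been listening? The one activated at 2 has had ten years, and the one activated at 10 has had only two. Years of use are exactly twelve minus activation age, so your slope includes both the permanent cost and any temporary shortfall in practice. You can't adjust for that, because the two predictors are perfectly collinear.

It would be harmless if music perception had levelled off within two years of activation. I wouldn't assume that in children who had never heard before, since their auditory learning can continue for years. If each extra year of use added half a point, purely as an illustration, your expected slope would be minus 1.5, overstating the permanent cost by half. Even a modest practice effect matters beside a one-point effect.

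So your slope will estimate the combined disadvantage at twelve of starting later and having listened for less time, probably steeper than minus one, and noisy with 23 children. To get closer to the permanent cost, retest them until their scores plateau and compare those levels. The twelfth-birthday scores alone won't isolate it.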